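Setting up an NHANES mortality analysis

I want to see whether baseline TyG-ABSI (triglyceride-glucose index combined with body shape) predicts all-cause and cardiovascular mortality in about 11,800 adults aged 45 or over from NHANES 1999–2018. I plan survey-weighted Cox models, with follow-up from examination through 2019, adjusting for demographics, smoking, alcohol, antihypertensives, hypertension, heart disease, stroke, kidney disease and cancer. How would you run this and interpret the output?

Let's first ask whether illness could raise the index before death. Wasting can increase ABSI if weight falls while waist size holds, but it often lowers triglycerides, pushing the other way. We also adjust for major diseases, and follow-up reaches twenty years. To create the association, terminally ill participants would have to dominate the excess deaths, which is unlikely. Starting follow-up at two years among survivors will check this, and I'd expect modest attenuation.

Diabetes is missing from our covariates and raises both TyG and mortality. It could explain some of the association, but glucose is part of our index, so we can add diabetes in a secondary model without invalidating the main one.

We can therefore proceed, specifying strata, primary sampling units and fasting subsample weights. We multiply the four-year weights for 1999–2002 by 0.2 and later two-year weights by 0.1, then select ages 45 and over within the design. We fit the index per standard deviation and as a spline, check proportional hazards, and censor other deaths for cardiovascular mortality. A hazard ratio of, say, 1.2 means a 20% higher adjusted death rate per standard deviation. That supports a prognostic association, without establishing causation or superiority over either component.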